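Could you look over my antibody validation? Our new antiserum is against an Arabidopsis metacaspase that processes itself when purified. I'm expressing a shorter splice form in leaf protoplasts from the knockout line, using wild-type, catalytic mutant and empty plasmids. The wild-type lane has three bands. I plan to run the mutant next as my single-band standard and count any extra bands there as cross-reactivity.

Use the empty-vector knockout lane to judge cross-reactivity. Your mutant cannot cut itself, but leaf proteases may still cut it, and the purified enzyme's behavior need not carry over to this splice form in protoplasts. It could give one band or the same three as the wild type, so your rule might reject a good antiserum.

Harvest all three transfections together, directly into denaturing buffer, and blot equal loads. Bands present with empty vector are background. Smaller bands found only with the expression constructs are probably real metacaspase fragments, even in the mutant lane.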